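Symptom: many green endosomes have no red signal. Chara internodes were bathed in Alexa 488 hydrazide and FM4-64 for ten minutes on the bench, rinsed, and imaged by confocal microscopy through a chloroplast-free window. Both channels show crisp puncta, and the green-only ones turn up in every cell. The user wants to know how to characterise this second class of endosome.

The dyes had just ten warm minutes to cross a cell wall. Walls probably delay dyes unequally according to size and charge, so vesicles formed while only one is plentiful at the membrane can mimic a separate class in every cell.

Remedy: pause endocytosis while both diffuse in.

1. Chill the cells for ten minutes in artificial fresh water.
2. Apply 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together for 45 minutes on ice. Saving either dye until warming defeats the purpose.
3. Wash in ice-cold medium for ten minutes and confirm that cytoplasmic puncta are absent.
4. Chase for about 40 minutes at room temperature.
5. Scan quickly, then divide double-labelled puncta by all Alexa-positive puncta in each cell.

Include warm-loaded cells with an equal chase. If cold loading removes most green-only puncta, report a probable staining or detection effect. Otherwise, extend loading until overlap plateaus and check detection limits before proposing sorting. The wall explanation rests on limited evidence, and some sorting remains possible.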